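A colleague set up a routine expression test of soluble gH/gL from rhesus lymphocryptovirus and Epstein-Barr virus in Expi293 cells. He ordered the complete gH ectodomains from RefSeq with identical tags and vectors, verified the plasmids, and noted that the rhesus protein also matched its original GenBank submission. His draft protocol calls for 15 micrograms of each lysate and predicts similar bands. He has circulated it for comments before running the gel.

The prediction should be revised, because this rhesus construct is likely to give a far weaker band. His checks all lead back to one source: the plasmid copies RefSeq, and RefSeq copies that GenBank submission. Their agreement says nothing about whether the original assembly was right.

Near residue 614, within his ectodomain, it probably was not. Relative to independent long-read data from the same strain, the record has three additional bases. The protein remains in frame and looks well conserved, but it lacks a cysteine and expresses very badly.

I recommend that he align both versions with several homologues, inspect each differing residue and the underlying native DNA, and replace the segment with the independently supported one. Increasing the load would leave the defect in place.

He should keep the old plasmid as a control and transfect all three gH constructs with gL. Serial dilutions from equal total protein, quantified below saturation and normalised to a protein stain, will show how much the repair helps his ectodomain. Any remaining gap calls for checks of transfection, gL and solubility before a biological explanation.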